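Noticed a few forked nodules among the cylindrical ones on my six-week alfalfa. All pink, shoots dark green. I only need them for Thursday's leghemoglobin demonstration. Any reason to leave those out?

No, keep them in. Alfalfa nodules have a persistent meristem that sometimes divides, so a few forks are normal at six weeks. The pink is the leghemoglobin you want, and dark green shoots suggest they are fixing well.

Leave the plants growing until Thursday and pick the nodules just before use, since the pigment browns after harvest. Slice a forked one lengthwise and you should see a pale tip on each lobe, with pink fixing tissue behind it.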